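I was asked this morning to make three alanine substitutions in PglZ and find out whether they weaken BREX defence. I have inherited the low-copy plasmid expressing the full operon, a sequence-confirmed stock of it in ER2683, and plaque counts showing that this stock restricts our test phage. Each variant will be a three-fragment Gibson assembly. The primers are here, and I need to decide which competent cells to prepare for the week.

I will transform the assemblies straight into ER2683, because I know the functioning operon survives there. Habit would send me to DH10B first, but that strain can yield nothing but inactivated BREX clones, perhaps because cells with defective copies grow better. I could then blame my alanines for someone else's gene being broken. High competence and recA deficiency offer no guarantee against this. I will sequence each candidate plasmid completely and reassemble the wild type alongside, since the effect is thinly documented. If both return with assorted damage, I will question the host first.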